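Low output from transfected cells is easily misread as poor performance by every cell. When three or more plasmids are delivered together, however, many marker-positive cells fail to express the whole set. The reason is unknown, but including them drags down the average.

Similarly, activated and resting fibroblasts from freshly injured mouse hearts can look deceptively alike. The reporter used to separate them misses most activated cells, probably through delay, leaving them in the resting sample. Both measurements conceal incomplete coverage.

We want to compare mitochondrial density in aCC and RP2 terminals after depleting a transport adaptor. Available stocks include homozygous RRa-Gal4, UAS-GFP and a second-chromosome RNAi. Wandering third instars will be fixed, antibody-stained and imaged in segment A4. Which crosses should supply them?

The driver corresponds to the transfection, and any neuron it barely reaches to the incomplete cells. Such a neuron would keep its mitochondria and falsely appear resistant.

For RRa-Gal4, that neuron can be RP2. In third instars, one driver-GFP copy may reveal only aCC on muscle 1, while two add RP2 on muscles 2, 9 and 10. A direct outcross should therefore be considered aCC-only.

Make the RNAi and driver homozygous in one stock, then cross it to the driver stock, which also supplies two-copy controls. Since laboratories obtain mixed results, score GFP against HRP in pilot larvae, and establish that the adaptor is depleted in each neuron before comparing them.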